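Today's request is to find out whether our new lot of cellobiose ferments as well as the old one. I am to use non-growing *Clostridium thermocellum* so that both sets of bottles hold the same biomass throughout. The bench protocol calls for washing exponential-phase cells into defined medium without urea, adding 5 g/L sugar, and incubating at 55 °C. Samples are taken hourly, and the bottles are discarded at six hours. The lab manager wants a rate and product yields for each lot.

Before withholding a nutrient, I should ask whether fermentation needs it. In this organism, nitrogen omission causes trouble in long incubations: activity stalls after roughly a day with about half the cellobiose remaining, perhaps because ammonium activates the enzymes that make pyruvate. For a run of several days, I would retain urea and limit sulfur. These bottles are finished at six hours, well before that stall, so the bench protocol suits the job.

1. I'll prepare one batch of anaerobic, urea-free medium with the normal sulfate and cysteine, then divide it between the two sugar lots at 5 g/L each.
2. I'll harvest a single growing culture, wash it anaerobically, and distribute equal amounts into three prewarmed bottles per lot. Using one culture keeps differences in cell condition out of the comparison.
3. I'll add bottles with cells but no sugar, because stored glycogen can contribute products.
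4. At the start and every hour, I'll read OD600 and filter a sample for cellobiose, glucose, acetate, ethanol and lactate. The OD should stay roughly level while products accumulate.
5. I'll calculate fermented cellobiose as the moles that disappeared minus half the moles of glucose that appeared. Subtracting the starting glucose matters here, since either lot could contain a little already.
6. Each yield will be product formed divided by fermented cellobiose. Each specific rate will be cellobiose fermented per liter divided by biomass concentration and the length of the interval.

Activity can decline at 55 °C, so I'll compare the lots over the same hours and judge any difference against the scatter among replicates. The report will state that these are six-hour measurements on cells without a nitrogen source. I can make up the urea-free medium this afternoon.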